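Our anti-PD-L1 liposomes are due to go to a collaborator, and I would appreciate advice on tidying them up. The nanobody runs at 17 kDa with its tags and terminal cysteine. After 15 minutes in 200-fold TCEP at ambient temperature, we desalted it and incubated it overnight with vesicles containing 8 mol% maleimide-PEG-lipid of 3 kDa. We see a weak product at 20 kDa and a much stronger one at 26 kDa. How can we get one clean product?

Most people would call the upper band a dimer and add more TCEP. That would probably make matters worse. Your dimer would run near 34 kDa, while (26 − 17) / 3 corresponds to three PEG-lipids on one protein. The weak 20 kDa band is the one you want. Most likely, TCEP has already opened the buried disulfide and created two unwanted coupling sites.

On the first day, split the protein three ways. Give it 200-fold TCEP for 5 minutes at ambient temperature, for 15 minutes on ice, or exactly as before. Spin-desalt each immediately. Couple each at pH 7.4 to your present vesicles and to vesicles with 4 mol% apiece of maleimide- and methoxy-PEG-lipid, allowing 2 hours on the bench and a night at 4 °C.

On the second day, add 100-fold cysteine over maleimide and run SDS-PAGE without dialyzing. Keep the recipe that combines high overall coupling with mostly 20 kDa conjugate, probably a milder reduction at 4%.

Confirm specific cell binding before shipping, and describe the anchor count as inferred unless you verify it by mass spectrometry.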